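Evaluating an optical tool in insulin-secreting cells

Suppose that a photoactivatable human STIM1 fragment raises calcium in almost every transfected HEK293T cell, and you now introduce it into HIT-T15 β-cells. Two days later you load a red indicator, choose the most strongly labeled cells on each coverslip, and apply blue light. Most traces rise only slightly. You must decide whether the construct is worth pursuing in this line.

Choosing strongly labeled cells may have hidden a working tool. With only native Orai available, these β-cells can respond more weakly as actuator expression increases, which success in HEK293T does not reveal. Repeat the recording across all brightness levels, retaining nonresponders. Plot the fractional rise over baseline at about 100 seconds against reporter intensity, and do likewise with human Orai1 encoded on the same transcript. Expect a downward trend with the actuator alone and largely expression-independent responses with the channel. If so, co-express Orai1 or express less actuator. Evidence is limited to this line, so measure the steepness yourself.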